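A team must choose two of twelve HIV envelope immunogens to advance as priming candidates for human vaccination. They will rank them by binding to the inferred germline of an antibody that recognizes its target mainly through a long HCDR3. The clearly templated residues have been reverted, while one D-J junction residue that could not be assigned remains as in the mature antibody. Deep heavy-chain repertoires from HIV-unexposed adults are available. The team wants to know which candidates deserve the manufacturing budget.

**1. Can the present construct support that decision?**

It cannot yet. The retained mature residue may favor binding and flatter weak candidates. Inferring the original donor's residue would not solve this, because vaccinees generate their own junctions. Trimming, nucleotide addition and the J segment can make a residue that is neither mature nor D-encoded the most common.

**2. How should the team obtain a better ranking?**

They should search the unexposed repertoires with a pattern spanning the D motif through the anchored HCDR3 end, preserving spacing and making the unassigned position a wildcard. The V-D junction stays free, and loops of the antibody's length come first. Counting each clonotype once per donor, they divide each amino acid's count by all matches. They install the most frequent residue, even if binding suffers, confirm that it wins with any donor removed, and then rank the immunogens.

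**3. Would strong binding establish that a candidate primes people?**

No, this choice has not been shown to improve human priming. One construct misses junctional diversity, so finalists need testing against varied natural junctions.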